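Sugar surfactants carry bulky headgroups that sit where oil meets water. Neutron scattering models that treat this boundary as one blurred step can exaggerate its area, probably because the headgroups form an additional layer whose signal has nowhere else to go.

Similarly, a model that dates population growth from DNA differences may allow only one expansion. Faced with traces of two, it dates the stronger and can still pass its test. Both models are missing a part, yet fit convincingly.

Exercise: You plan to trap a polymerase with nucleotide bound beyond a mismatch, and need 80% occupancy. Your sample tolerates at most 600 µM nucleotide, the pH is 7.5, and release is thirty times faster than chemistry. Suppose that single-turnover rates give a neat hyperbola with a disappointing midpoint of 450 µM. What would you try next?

Solution: The hyperbola also has a fixed inventory of parts, so anything unlisted contaminates its constants. Its lone binding event matches the lone step or expansion, and its midpoint matches the area or date. An inflated midpoint could make you abandon a feasible experiment.

Even with chemistry this slow, midpoints can exceed net Kd about four- to thirteenfold, possibly through activation by a second nucleotide, though evidence is limited to one system. Titrate binding directly, using a fingers-domain fluorophore and a dideoxy primer. Reconcile the result with normal-primer stopped-flow and quench data in a global fit. Proceed if the net Kd for your chosen primer is below about 150 µM.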